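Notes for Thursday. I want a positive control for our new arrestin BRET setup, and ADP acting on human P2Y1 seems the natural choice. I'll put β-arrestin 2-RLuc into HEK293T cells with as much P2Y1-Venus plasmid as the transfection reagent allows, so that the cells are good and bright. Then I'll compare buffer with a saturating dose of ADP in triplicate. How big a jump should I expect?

Thinking it through, I should expect a high baseline and no detectable jump. That much P2Y1 recruits arrestin before I add anything, which hides ADP's effect. Less receptor brings it out.

I'll hold the arrestin DNA constant and try my planned receptor amount, a tenth and a hundredth, with arrestin-only cells for reference. Each level gets buffer, ADP and the inverse agonist MRS2179. MRS2179 should lower the signal at the top, and ADP should raise it further down. My positive control will be the level with the clearest repeatable rise.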